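Flipping one stereocentre can stop a protein-destroying drug from recruiting one of its two partner enzymes. Yet the altered drug may work just as well, probably because more accumulates in cells and uses the other enzyme. The lost partner looks idle.

Activated dendritic cells, sentinels of immunity, mislead similarly. Fed galactose instead of glucose, they respire more, keeping on a growth signal that real glucose shortage turns off. In these cells, and probably with the drug too, a second route sustains the reading, and its source is misjudged.

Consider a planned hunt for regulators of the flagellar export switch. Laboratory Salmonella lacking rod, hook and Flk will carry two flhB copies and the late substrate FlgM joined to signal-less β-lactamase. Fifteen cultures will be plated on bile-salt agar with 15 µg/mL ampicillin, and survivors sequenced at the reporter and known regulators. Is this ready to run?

The spare flhB removes the commonest mutants, as the chemical change removes an enzyme and the sugar swap curbs glycolysis. Survival, like those readings, has other sources, since any delivery of β-lactamase beyond the inner membrane protects the cell. Survivors with normal sequences would be mistaken for discoveries of new regulators.

The plan needs a sorting step. About half the survivors can be secY (prl) mutants, exporting the unchanged reporter through the general Sec channel. Flagellar survivors can have partly defective export pores, which allow the ruler protein FliK to trigger switching without measuring anything. Delete fliP in each isolate to shut flagellar export. Sequence secY if resistance remains, and the original isolate's pore genes, fliQ, fliP and fliR, if it disappears.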